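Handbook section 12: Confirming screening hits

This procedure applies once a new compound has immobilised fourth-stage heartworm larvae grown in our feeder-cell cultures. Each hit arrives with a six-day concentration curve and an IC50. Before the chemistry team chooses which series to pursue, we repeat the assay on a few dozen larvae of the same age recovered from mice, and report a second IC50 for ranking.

Reusing the screening dilutions could wrongly label every hit inactive. Cultured larvae are motile but stunted, and can be far more drug-sensitive.

1. Extend doses to 300–1,000 times the cultured IC50, because hundredfold shifts are possible.
2. Keep one dose near that IC50 and place the rest high, because larvae are scarce.
3. Check solubility in complete medium, because precipitation makes exposure uncertain.
4. Run cultured larvae alongside for each compound, because evidence is too limited for a fixed multiplier.
5. If immobility stays below 50%, report "IC50 above the highest usable dose", because extrapolation is unreliable.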